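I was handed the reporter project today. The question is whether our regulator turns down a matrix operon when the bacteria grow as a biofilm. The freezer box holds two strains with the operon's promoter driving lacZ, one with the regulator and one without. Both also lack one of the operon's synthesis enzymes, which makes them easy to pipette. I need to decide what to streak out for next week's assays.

A promoter's response to a regulator can depend on whether the matrix pathway works. These two strains could thus show me repression that barely exists in matrix producers, despite sharing the same deletion. The evidence for that is limited, so I'll check directly. I need the reporter in wild type and the regulator-only mutant too. I'll grow all four together under biofilm conditions, homogenize whole cultures, and normalize all to protein if lumps survive. Then I'll compare fold changes and absolute differences between backgrounds. My answer about biofilms comes from the matrix-intact pair.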